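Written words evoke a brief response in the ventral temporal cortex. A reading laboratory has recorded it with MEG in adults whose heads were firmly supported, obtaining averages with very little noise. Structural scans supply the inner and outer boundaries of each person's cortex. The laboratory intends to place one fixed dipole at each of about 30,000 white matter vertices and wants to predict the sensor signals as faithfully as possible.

The field arises mainly from currents along pyramidal dendrites, aligned with cortical columns. A source of strength s and unit direction u contributes y = sLu, where L holds the sensor responses to three perpendicular unit dipoles.

Assuming direction v instead leaves an error sL(u − v). For directions separated by θ, ‖u − v‖ = 2 sin(θ/2), so small rotations disappear into noise. With good signal, detection begins near 15°, or 0.26 on this scale.

Replacing decimated white normals with full-resolution or patch-averaged ones gives about 10°, or 0.17. Better model evidence should therefore not be expected.

Columns, however, run between two boundaries and need not be perpendicular to either. Approximating one by the segment from white vertex w to corresponding pial vertex p gives v = (p − w)/‖p − w‖. This link vector lies about 25° from the normal, or 0.43, enough to matter.

Accordingly, retain matching vertices and triangles in both meshes, calculate v, and invert with lead fields Lv. Validation is sparse, so look for a free energy advantage above 3 over the normals. That establishes better fit, without proving the columns' true direction.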